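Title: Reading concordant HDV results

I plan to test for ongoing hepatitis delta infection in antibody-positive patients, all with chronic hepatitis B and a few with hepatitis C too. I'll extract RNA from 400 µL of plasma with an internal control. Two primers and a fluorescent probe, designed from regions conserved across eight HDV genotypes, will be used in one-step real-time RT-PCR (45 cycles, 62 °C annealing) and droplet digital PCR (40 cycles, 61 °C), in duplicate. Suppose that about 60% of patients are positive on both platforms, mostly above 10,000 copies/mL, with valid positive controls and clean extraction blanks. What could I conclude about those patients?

If these positives turned out to be wrong despite good controls, where would I look? Both platforms use the same oligonucleotides and the same extract, so any error in those would be reproduced, and agreement alone wouldn't expose it.

My first candidate is cross-reaction with hepatitis B or C, which an extraction blank cannot reveal because it contains neither. But HDV borrows only its envelope proteins from HBV, and its genome is unrelated to that of either virus. A false signal would need both primers to bind an unrelated sequence in the right orientation and spacing, with the probe binding between them, at 61 to 62 °C. It would also need to be efficient enough to give over 10,000 copies/mL. That is very unlikely. Hepatitis C is present in too few patients to explain the result, and about 40% are negative despite everyone having hepatitis B.

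My second candidate is sporadic carryover that happened to miss the blanks. At 10,000 copies/mL, a 400 µL sample contains about 4,000 copies before extraction losses. Contamination on that scale across most patients, with every blank spared, is implausible. It could explain an isolated weak positive, so I would re-extract any near the detection limit. Meanwhile, 60% is an ordinary rate of viraemia among antibody-positive patients.

Finally, HDV's tightly paired RNA and sequence diversity can impair reverse transcription or priming without affecting the internal control. Those would lower counts or hide weak infections, so they don't undermine the positives.

I would conclude that the concordantly positive patients have circulating HDV RNA and therefore ongoing hepatitis delta infection, including those who also have hepatitis C. Formally calling the infection chronic would require evidence of persistence for at least six months.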